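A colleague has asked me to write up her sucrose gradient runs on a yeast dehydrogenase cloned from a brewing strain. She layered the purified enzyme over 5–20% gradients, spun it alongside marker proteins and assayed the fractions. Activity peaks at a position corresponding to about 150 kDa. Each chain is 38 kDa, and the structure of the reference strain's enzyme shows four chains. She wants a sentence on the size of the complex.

These peaks arise because particles sediment according to both mass and friction, while being diluted along the way. An extended or dissociating hexamer could therefore travel like a globular tetramer, matching the structure by accident. I will compare the brewing strain's sequence with the reference, since one cysteine can alter assembly, and run gels with and without reductant. Then I will request native mass spectrometry at several concentrations, with and without DTT if disulfides appear, cross-checked by mass photometry. Meanwhile, my sentence will give an apparent mass and call four chains provisional.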